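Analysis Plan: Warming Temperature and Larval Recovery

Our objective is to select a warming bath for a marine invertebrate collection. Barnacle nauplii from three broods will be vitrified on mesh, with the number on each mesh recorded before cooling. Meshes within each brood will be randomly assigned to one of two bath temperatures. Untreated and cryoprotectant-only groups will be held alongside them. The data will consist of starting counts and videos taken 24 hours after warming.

The primary outcome will be survival per mesh, calculated as 100 × S/N. N is the starting count, and S is the number of normally formed nauplii making forward progress on video. Animals that only twitch will be scored as not recovered.

We considered whether one animal could contribute more than once to S. That concern applies to vitrified coral larvae, whose simple, ciliated bodies can apparently break into pieces that pass for smaller larvae, making it necessary to check their volumes against controls. A nauplius has an exoskeleton and swims with jointed limbs. A broken piece cannot become a miniature swimming nauplius. Each qualifying swimmer therefore represents one loaded animal, and counts will be used directly without volume measurements.

We will compare baths by binomial regression, including brood as a blocking factor and allowing for extra variation among meshes. We will report survival for each bath and the difference between them, with 95% confidence intervals. Both control groups will be shown to indicate losses from culture and cryoprotectant exposure.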